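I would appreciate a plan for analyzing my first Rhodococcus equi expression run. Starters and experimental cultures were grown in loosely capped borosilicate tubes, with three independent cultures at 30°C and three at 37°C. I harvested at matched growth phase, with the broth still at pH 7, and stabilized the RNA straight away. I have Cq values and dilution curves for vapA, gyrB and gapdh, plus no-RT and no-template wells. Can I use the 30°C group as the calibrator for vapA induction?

Yes, you can. A 30°C calibrator becomes doubtful when it has grown in plastic, because some lots turn vapA on despite the low temperature and make induction look much smaller. Your cells grew in borosilicate glass from the starter onward, so that cause is absent. Go ahead with ordinary relative quantification.

1. Inspect the controls. No-template wells should show no specific product, and no-RT wells should be negative or far later than their samples. Pay particular attention to the 30°C samples, where a little DNA could rival the scarce transcript.
2. Obtain each assay's amplification factor from its plot of Cq against log10 input, using A = 10^(−1/slope). Perfect doubling gives 2. Confirm that your samples lie within the linear range.
3. Average the technical replicates, leaving one Cq per gene per culture.
4. Check that gyrB and gapdh are steady across temperatures at equal RNA input.
5. For each gene, average the three 30°C values to obtain the calibrator Cq.
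6. For every gene in all six cultures, compute Q = A^(calibrator Cq − culture Cq).
7. Normalize each culture by dividing Q for vapA by the square root of the product of the two reference Q values.
8. Take log2 of these six results. Subtract the 30°C mean from the 37°C mean and calculate a confidence interval, treating cultures as the replicates. Raise 2 to the difference and to its limits to return to fold change.

Expect a contrast on the order of a hundredfold, with a low but measurable signal in the cooler cultures. The exact figure can depend on strain and harvest point, so base future acceptance limits on your own replicates. Report the estimate together with the medium, pH, growth phase and vessel. Provided the routine checks pass, the data you already have will answer your question.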